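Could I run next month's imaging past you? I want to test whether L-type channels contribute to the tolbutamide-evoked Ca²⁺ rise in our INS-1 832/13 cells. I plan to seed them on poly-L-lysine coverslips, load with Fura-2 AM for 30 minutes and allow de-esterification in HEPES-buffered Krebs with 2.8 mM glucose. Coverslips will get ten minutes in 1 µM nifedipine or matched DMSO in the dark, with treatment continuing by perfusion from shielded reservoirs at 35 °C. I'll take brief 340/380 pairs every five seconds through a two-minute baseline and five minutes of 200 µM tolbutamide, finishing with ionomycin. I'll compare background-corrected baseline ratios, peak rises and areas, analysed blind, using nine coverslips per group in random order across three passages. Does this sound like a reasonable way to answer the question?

Tolbutamide should close ATP-sensitive potassium channels and depolarise these cells, and 2.8 mM glucose should provide a quiet baseline, so the logic works for me. Nifedipine at 1 µM is reasonably selective, and incomplete block would still answer whether L-type channels contribute. DMSO is matched, while any effects of poly-L-lysine or calcium buffering by Fura-2 are shared between groups. Ionomycin comes after the measurements, and any residue in the chamber should show up in subsequent baselines.

Nifedipine absorbs near the excitation wavelengths, so I wonder whether it could distort the ratio. At this concentration and across a shallow chamber, absorption should be negligible, and your baseline comparison would reveal an appreciable offset.

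The reverse interaction deserves more attention, because light at 340 and 380 nm can convert nifedipine into a much weaker blocker. Dark incubation and shielded reservoirs protect the supply, but the cells being measured are necessarily illuminated. Enough photolysis would restore calcium entry and understate the L-type contribution. Against that, your exposures are brief and five seconds apart. Assuming roughly a tenth of a second per pair, the field is dark about 98 percent of the time. Only a small part of the bath is illuminated, and both perfusion and diffusion bring in intact drug between exposures. I would worry much more about continuous illumination in a static bath. Here, some local loss is plausible, but it is unlikely to erase the large inhibition I would expect, and it would tend to shrink a difference rather than create one.

I would go ahead as planned, and I am fairly confident that the risk of a misleading answer is low. Your shielding, brief exposures and continued perfusion already address the main vulnerability. A smaller rise with nifedipine would support an L-type contribution, which is the question you are asking, without requiring you to assign whatever response remains to another type of channel.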